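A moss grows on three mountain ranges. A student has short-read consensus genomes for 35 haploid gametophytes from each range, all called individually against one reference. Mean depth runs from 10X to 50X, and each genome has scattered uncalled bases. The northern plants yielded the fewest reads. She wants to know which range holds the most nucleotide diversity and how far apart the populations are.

**Should she analyze only positions called in nearly every plant?**

No. Divergent sequence drops out most readily, so that rule strips away real variation and leaves reference-like sequence, even while making depth effects seem cured.

**What should she filter instead?**

She should filter genomes. Graph distance to the reference against depth and retain plants on the plateau. Average their pairwise differences per jointly called site, counting invariant sites and tolerating gaps in other plants.

**What if no northern plant qualifies?**

She reports northern diversity divided by that of equally shallow plants from one well-sampled range, over identical regions.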